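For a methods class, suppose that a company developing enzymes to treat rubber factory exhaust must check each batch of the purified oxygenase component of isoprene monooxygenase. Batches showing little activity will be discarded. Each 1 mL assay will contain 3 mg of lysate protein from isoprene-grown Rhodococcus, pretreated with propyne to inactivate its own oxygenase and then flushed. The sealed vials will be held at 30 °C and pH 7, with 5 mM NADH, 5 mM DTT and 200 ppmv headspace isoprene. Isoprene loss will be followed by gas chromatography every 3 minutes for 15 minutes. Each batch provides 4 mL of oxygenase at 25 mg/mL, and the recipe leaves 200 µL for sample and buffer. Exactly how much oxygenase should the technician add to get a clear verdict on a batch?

My first thought is to fill the available space, since more enzyme should make a weak batch easier to judge. That would be 0.2 mL × 25 mg/mL = 5 mg of oxygenase, against only 3 mg of total lysate protein.

But the oxygenase cannot work alone. It needs reductase, ferredoxin and coupling protein, all supplied in fixed amounts by the lysate. If native oxygenase were a tenth of that protein, there would be 3 × 0.1 = 0.3 mg, and I would be adding 5/0.3, or about 17 times as much. The rate might merely plateau, which could hide a partly inactive batch. It might also fall, because excess oxygenase could spread the scarce partners among incomplete complexes. A good batch could then be discarded.

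Would a small dose be safer? It could leave too little isoprene loss to measure in 15 minutes, especially with inactivated native oxygenase competing for partners. Nothing stated locates the useful range between those extremes.

Other explanations for a low rate worry me less. Flushing removes free propyne, NADH and the oxygen in air greatly exceed the trace isoprene, and the temperature and pH are mild.

Material does not force me to guess one dose. Vials receiving 4, 12, 40, 100 and 200 µL consume 4 + 12 + 40 + 100 + 200 = 356 µL of the 4 mL available.

I would therefore have the technician run those five volumes, each made up to 200 µL with buffer, and judge the batch where its rate rises with dose. My two precautions are a vial without added oxygenase, to measure leakage and residual activity, and a known active preparation titrated with the same lysate. I expect good batches to rise and then level off or decline. I am unsure whether a decline will occur, but confident that one untested dose cannot justify discarding a batch.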